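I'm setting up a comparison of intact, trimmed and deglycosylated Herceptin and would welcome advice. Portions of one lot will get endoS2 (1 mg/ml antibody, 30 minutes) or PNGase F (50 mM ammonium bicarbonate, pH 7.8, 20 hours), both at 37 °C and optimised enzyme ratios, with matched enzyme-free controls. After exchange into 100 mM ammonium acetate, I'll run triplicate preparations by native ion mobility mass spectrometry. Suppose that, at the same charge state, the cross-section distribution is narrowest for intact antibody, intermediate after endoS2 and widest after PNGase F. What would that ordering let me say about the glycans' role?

At a fixed charge state, a wider cross-section distribution indicates a broader range of ion conformations. EndoS2 leaves the innermost GlcNAc, with any core fucose, at Asn297, whereas PNGase F removes the whole glycan. The samples therefore form a graded series in the sugar available to support the CH2 domains.

Incomplete digestion could broaden a distribution by mixing species, but a substantial uncleaved fraction would be needed. Both enzymes handle trastuzumab's Fc glycans well under optimised conditions. Moreover, each remaining glycan adds roughly 1.1–1.4 kDa, which is readily resolved in the same native spectra. Mobility can be extracted from the fully processed peak alone, so this is an unlikely explanation.

The 20-hour incubation at pH 7.8 could deamidate susceptible residues, but the matched enzyme-free control shares that exposure and would reveal any resulting broadening. It does not reproduce the conversion of Asn297 to aspartate by PNGase F. That local change could contribute to the last step, although it cannot explain the broadening after endoS2.

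With the enzyme-free controls resembling intact antibody and instrument settings held constant, the ordering supports the conclusion that Fc glycans restrict Herceptin's conformational range. The residual GlcNAc and fucose appear to retain part of that restraint, while the rest of the glycan provides more. This is best reported as increasing gas-phase conformational heterogeneity with glycan removal, consistent with a more flexible Fc. Locating that flexibility or establishing it in solution would require a method such as hydrogen–deuterium exchange.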